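Whole-mount RNA staining is meant to show where genes are active in a regrowing tadpole tail. I have been reading how it misleads in the notochord, the tail's supporting rod. Reagents get into a freshly cut rod but barely enter a healed one, so expression appears to fade. Longer digestion, washing and colour development bring the signal back.

My general note is that identical handling does not give identical exposure when specimens differ in how easily they let things in.

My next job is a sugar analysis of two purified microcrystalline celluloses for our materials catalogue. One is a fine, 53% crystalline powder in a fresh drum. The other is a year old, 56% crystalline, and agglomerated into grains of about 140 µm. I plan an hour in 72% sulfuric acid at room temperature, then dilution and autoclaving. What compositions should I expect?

I am about to handle an open material and a compact one identically. The fine powder corresponds to the cut tail and should give nearly full recovery. The grains may behave like the healed tail, although slow entry is only the probable explanation for resistant cellulose. If so, I will see a pellet and low glucan, and wrongly catalogue that product as richer in hemicellulose. The close crystallinities do not protect me.

I will ball-mill and dry the coarse grade, then swell 5 mg triplicates in 50 µL of acid for four hours at room temperature. Support for that time is thin, so one-hour tubes will run alongside. If the grade is resistant, the longer swell should give more glucose with unchanged xylose and mannose. I will record recovery by mass, allowing that it may stop near 93%.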